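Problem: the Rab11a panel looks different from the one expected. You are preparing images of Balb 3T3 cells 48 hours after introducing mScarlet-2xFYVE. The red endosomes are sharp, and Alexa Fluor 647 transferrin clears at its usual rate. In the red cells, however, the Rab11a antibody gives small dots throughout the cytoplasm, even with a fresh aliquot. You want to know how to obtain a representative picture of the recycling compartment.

The likely cause is the probe. It sequesters PI3P, producing much the same effect as inhibiting Vps34, and the pericentriolar compartment can vanish despite carrying little probe itself. Normal clearance does not exclude this, because transferrin apparently leaves directly from early endosomes. Switching to fainter cells is not a dependable fix.

1. Examine untransfected neighbours first. A central cluster in those cells shows that the staining works. Add mScarlet alone and the non-binding double C215S probe, both of which should preserve it.
2. Give transferrin for 45 minutes, fix, and stain Rab11a, γ-tubulin and Rab5, using parallel coverslips as needed. Affected cells hold cargo in swollen endosomes bearing probe and Rab5, mostly apart from Rab11a.
3. Record complete confocal stacks. Around a fifth of normal cells keep the compartment beneath the nucleus.
4. Draw a 90-degree sector towards the centrosome, extending half a nuclear diameter, then a subnuclear zone and the remaining periphery. For each, calculate background-corrected Rab11a divided by the whole-cell value. The sector normally holds about half.
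5. Compute three-dimensional Manders overlap of transferrin with Rab11a and with Rab5. Plot overlaps and zone fractions against mScarlet intensity to learn whether any expression range behaves like the controls.
6. Test PI3P dependence by treating untransfected cells with 3 µM VPS34-IN1 for one hour, verifying that EEA1 comes off endosomes. The cluster should scatter, then reform within about 30 minutes of washout. SAR405 also works, but wortmannin and LY294002 may not.

For the representative picture, use cells without the probe and label their early endosomes with an EEA1 antibody after fixation.

The probe effect has been described mostly qualitatively, in this cell line after about two days of expression. If you try a brief transfection, very weak expression or another line, repeat these checks before relying on it.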